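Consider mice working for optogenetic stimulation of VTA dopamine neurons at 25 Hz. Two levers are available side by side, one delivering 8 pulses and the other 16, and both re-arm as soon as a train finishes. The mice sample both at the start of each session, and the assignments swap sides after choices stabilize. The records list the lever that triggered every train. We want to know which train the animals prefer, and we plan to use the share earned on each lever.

Begin with how a count arises. A mouse that triggers trains at rate R for a time T earns N = RT of them. With one lever and one train length per session, R has to carry all the information about reinforcing strength. But R cannot exceed the animal's top speed, and with immediate re-arming even modest trains can approach that limit. Different trains then yield similar counts, which is the reason to pilot a lockout of about 1 s in such designs.

Here both trains are on offer together, so each triggering press is also a choice. Let p be the probability of choosing 16 pulses. The expected counts are N16 = pRT and N8 = (1 − p)RT. It follows that N16/(N16 + N8) estimates p, because R and T cancel. A mouse pressing flat out can still direct nearly all its presses to either lever. The speed limit places no cap on this share, and the planned analysis can proceed with immediate re-arming.

1. Take the stable sessions under each side assignment, leaving out the initial sampling.
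2. Count only presses that triggered a train, since longer trains leave more time for extra presses during stimulation.
3. Calculate N16/(N16 + N8) for each mouse under each assignment.
4. Average the two shares for each mouse. An animal that simply stays on one side will then score about 0.5.
5. Compare those averages with 0.5, treating the mouse as the unit, and report a confidence interval.

A share reliably above 0.5 indicates a preference for 16 pulses, although it does not say how many times stronger that reward is. Schedule effects in dopamine self-stimulation are inconsistent across laboratories, so check in your own records that preference follows the train when the sides swap.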